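# A kinase-dead mutant that works in yeast does not rule out phosphorylation

When a co-expressed human kinase enables a yeast two-hybrid interaction, its normal activity can be dispensable in yeast yet matter in human cells. Kinase-dead PAK5 still supports two-hybrid growth for estrogen receptor α (ERα) and its partner, the phosphoprotein-binding protein 14-3-3β. Yet when overexpressed in human HEK293 cells, active (wild-type) PAK5, unlike its dead mutant, increases ERα phosphorylation and ERα pull-down from lysate by recombinant 14-3-3β.

The usual filter, discarding every hit whose dead mutant still gives growth, would lose this candidate. Such growth shows that the yeast reporter does not need normal kinase activity. It does not show that the kinase leaves the suspected substrate unphosphorylated.

The likely reason is bridging. PAK5 binds 14-3-3β, and a kinase that holds both partners together could drive the reporter without catalysis, masking any contribution from phosphorylation. Alternatively, PAK5 may promote ERα phosphorylation only in human cells, for example through another kinase. Either way, yeast growth cannot settle what the kinase does in mammalian cells.

To check such a hit, co-express the substrate with active or dead kinase at matched levels in mammalian cells, and compare its pull-down by the partner. More binding with the active kinase means that the yeast control missed an activity-dependent effect.

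A workable way to classify hits builds on that comparison:

- Keep reproducible hits even when their dead mutants support growth.
- Express the substrate in mammalian cells with active kinase, dead kinase or no added kinase.
- Immunoprecipitate the substrate and compare its phosphoprotein stain signal relative to its total protein stain.
- Separately, compare how much substrate the immobilized recombinant partner pulls down from each lysate.

These assays identify candidates without establishing direct phosphorylation or an endogenous role, and a total phosphoprotein stain can miss a change at one site. Not every retained hit will be positive: CDK17 also supports growth when dead, but active CDK17 gives no detectable increase in ERα phosphorylation in HEK293 cells.

How far the PAK5 pattern extends to other kinases or protein pairs isn't established. The usual filter is fine if you only need an easily interpreted lead and can afford to lose others, although that lead still needs confirming in mammalian cells. By default, start with hits that require activity in yeast and do not detectably bind the partner, but keep those whose dead mutants give growth as undetermined until you have compared active and dead kinase in mammalian cells.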